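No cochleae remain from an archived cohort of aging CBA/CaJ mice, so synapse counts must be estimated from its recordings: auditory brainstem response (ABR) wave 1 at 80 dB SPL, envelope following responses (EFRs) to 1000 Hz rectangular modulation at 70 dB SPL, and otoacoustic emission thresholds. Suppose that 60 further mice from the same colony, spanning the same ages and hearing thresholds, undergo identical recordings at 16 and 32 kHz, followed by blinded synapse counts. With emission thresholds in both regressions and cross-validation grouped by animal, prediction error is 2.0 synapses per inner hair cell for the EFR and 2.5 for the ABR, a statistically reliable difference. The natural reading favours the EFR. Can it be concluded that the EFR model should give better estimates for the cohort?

For the ranking to carry over, the comparison has to measure prediction in unseen animals, treat both models fairly, and use mice and recordings that represent your archive.

Leakage would be the first concern, since the 16 and 32 kHz measurements from one mouse are correlated. Grouping the cross-validation by animal removes that route, and blinded counting keeps the recordings from influencing the reference values. Counting noise affects both models, and you have stated that the difference between them is statistically reliable.

Outer hair cell loss could also alter either response independently of synapse number. However, both regressions include emission thresholds, which you also have for the archive. That adjustment need not be perfect, because any remaining interference is already reflected in the held-out errors. The same applies if the EFR partly tracks age or includes generators beyond the auditory nerve. Those possibilities would complicate a claim about what it measures, but you are asking how well it predicts.

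The two stimuli differ in level and form, so the result cannot show that EFRs are inherently better than ABRs. Your choice, though, is between the particular recordings you already hold, and those are exactly the ones compared.

That leaves transfer, the one step you cannot check directly without cochleae. A ranking could reverse if the calibration mice had a different kind of damage, such as acute noise injury, or covered a different range of hearing loss. Here they come from the same colony, span the same ages and thresholds, and undergo identical recordings. Those matches cover the main ways the relationship between response and synapse count could shift.

So yes, you can conclude that the EFR model should give better estimates on average, though not for every mouse. Use it with emission thresholds for the archived cohort, expecting an error of about 2.0 synapses per inner hair cell at the tested frequencies.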